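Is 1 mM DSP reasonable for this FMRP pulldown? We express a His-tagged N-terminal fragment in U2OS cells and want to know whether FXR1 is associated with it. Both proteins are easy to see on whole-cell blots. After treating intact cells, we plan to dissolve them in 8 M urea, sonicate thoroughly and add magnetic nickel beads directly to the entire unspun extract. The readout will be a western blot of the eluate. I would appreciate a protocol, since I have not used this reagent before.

Yes, 1 mM is a sensible start, within the usual range of 0.5–2 mM.

FMRP baits can need far less when cells are lysed in mild detergent and the lysate is centrifuged. Standard doses probably link their RNA-protein assemblies into networks, which get thrown away with the pellet. You are denaturing the cells and putting the whole extract on magnetic beads, so there is no discarded pellet. You also need enough covalent links to hold FXR1 through the urea, which favors a conventional dose.

1. Set up bait-expressing cells with and without DSP, along with DSP-treated cells that lack the bait.
2. Make a fresh 25 mM stock by dissolving 10.1 mg of DSP in 1 mL of dry DMSO.
3. Rinse away the medium with PBS. Dilute the stock 25-fold in PBS and leave it on the cells for 30 minutes at room temperature.
4. Stop the reaction with 20 mM Tris, pH 7.5, for 15 minutes.
5. Extract in fresh 8 M urea, 50 mM sodium phosphate, pH 8.0, 300 mM NaCl and 10 mM imidazole. Sonicate until the viscosity is gone, without letting the sample heat up. Omit EDTA, which strips nickel, and reductants, which cut DSP.
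6. Save an input sample, bind the remainder to the beads for an hour, and wash four times in the same buffer with 20 mM imidazole.
7. Elute with 250 mM imidazole, cleave the links in sample buffer with 50 mM DTT for 30 minutes at 37 °C, and probe for the tag and FXR1.

Confirm that the bait was captured, then look for FXR1 enrichment over both controls. That would support an association in cells, although another protein could be bridging the two.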